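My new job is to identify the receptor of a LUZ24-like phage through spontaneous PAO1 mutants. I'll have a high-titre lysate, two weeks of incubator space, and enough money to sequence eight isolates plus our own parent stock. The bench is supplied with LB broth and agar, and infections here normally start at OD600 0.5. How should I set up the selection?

Drift from the reference genome needn't trouble me, since I'm sequencing our parent too.

I am less comfortable that I'd be selecting for loss of something without knowing whether the cells are making much of it. If a target is scarce already, losing it brings little advantage, and the unmutated majority carries on growing.

For these phages the target is Psl, and exponential cells have roughly 90% less on their surface in LB than in minimal medium. This probably explains why LB can give poor killing. I could spend my fortnight purifying sensitive cells. Nor would abundant Psl on overnight cells reassure me, because I'll be infecting growing ones.

The effect isn't consistent across labs, so my first day goes on testing it. I'll put 10⁵ exponential CFU/mL into LB and into MOPS with 20 mM acetate, calcium and iron, each with and without phage at MOI 1. After 24 hours I want visible clearing and a much smaller area under the infected curve. Whichever medium passes becomes the only one I use, including precultures, streak plates and resistance tests. I'll then give each of 90 wells 10⁴–10⁵ cells and 10⁸ PFU, wait up to 48 hours, and purify survivors from separate wells.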